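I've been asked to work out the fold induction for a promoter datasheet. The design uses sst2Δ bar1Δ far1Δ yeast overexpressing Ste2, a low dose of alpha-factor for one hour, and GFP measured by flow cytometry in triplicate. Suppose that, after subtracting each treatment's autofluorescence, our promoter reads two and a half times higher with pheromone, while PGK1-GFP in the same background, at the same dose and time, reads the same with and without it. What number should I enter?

In this background I would normally distrust a rise that small. Alpha-factor can lift GFP per cell as much as fourfold over five hours even from a constitutive promoter, and when that happens I would try dividing each cell's fluorescence by its side scatter.

But the PGK1 reporter shares my background, dose and timing, and it stays flat. A general boost would have lifted it too, so there is nothing to remove under these conditions. I'll use the ordinary treated-to-untreated ratio and enter 2.5-fold, with the dose and time beside it.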